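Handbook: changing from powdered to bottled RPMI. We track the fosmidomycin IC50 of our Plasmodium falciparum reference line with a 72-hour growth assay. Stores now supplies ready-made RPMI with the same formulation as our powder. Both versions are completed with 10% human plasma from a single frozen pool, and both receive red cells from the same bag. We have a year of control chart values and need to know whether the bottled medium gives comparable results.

An IC50 for fosmidomycin reflects both blocked isoprenoid synthesis and what parasites salvage. Even 10% plasma supplies protective lipid, probably geranylgeraniol, so delipidation lowers the IC50 roughly threefold, although neither stripped plasma nor lipid-rich albumin eliminates salvage. Here the plasma and red cells are identical, so the lipid supply is unchanged and an ordinary changeover check suffices.

1. Keep the usual dilutions, because no shift is expected.
2. Run both media together, so that daily variation affects them equally.
3. Accept the bottles if both IC50s meet the chart limits, which describe normal scatter.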